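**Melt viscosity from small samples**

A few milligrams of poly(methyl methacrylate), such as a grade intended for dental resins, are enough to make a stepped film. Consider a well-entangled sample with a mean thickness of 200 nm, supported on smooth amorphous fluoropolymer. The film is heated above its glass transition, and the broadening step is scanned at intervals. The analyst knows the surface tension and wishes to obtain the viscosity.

Slow levelling can suppress slip yet leave it dominant. For polystyrene on this coating, the slip length b plateaus near 300–350 nm above roughly 100 kg/mol, on the scale of monomer size times monomers between entanglements. Only short chains give tens of nanometres. A no-slip fit understates viscosity by 1 + 3b/h₀, where h₀ is mean thickness, so comparable slip here would mean a sixfold error.

Those lengths are unverified for the acrylic. Anneal an identical film alongside on bare silicon, obtain viscosity there with b = 0, then hold it fixed and fit b on the coating.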